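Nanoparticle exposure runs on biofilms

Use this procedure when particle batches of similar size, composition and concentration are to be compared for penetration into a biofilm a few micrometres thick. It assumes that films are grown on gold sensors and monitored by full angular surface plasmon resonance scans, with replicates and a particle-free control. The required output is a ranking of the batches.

Most people first compare increases in resonance angle. However, biofilm loosening can drive the angle down for about eight hours even during penetration. Minimum reflectivity responds earlier, as particles scatter or absorb near the gold.

1. Fit dips locally for angle θ and minimum reflectivity R. Avoid rescaling, which hides depth changes.
2. Inject after both plateau, to secure a stable baseline.
3. Subtract injection values and control changes to isolate ΔR and Δθ.
4. Base the ranking on how strongly and quickly ΔR rises and stays above control and replicate variation.
5. Plot ΔR against Δθ, because upward movement suggests entry even at negative Δθ.
6. Run for 24–48 hours where possible, since θ may exceed baseline late.
7. Verify with confocal imaging, because restructuring also raises R. A higher basal imaginary index in a Fresnel fit with basal and bulk layers adds support.

Avoid depending on the waveguide feature, which can fade away. Evidence is confined to one species and particle type, and weak scatterers may enter undetected, so image apparent failures too.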